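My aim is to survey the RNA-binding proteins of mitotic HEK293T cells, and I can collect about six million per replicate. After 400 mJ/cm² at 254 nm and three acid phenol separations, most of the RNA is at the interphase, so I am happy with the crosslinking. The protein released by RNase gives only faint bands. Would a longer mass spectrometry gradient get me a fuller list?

Plentiful interphase RNA beside faint protein bands is the clue. A few crosslinks can carry a transcript there while most of its proteins are lost, and no gradient restores them. Replace UV with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench for 5 minutes with 125 mM glycine. Expect much more protein. Measure the gain by blotting equal fractions, and verify RNase-dependent SRSF1 recovery without actin or histone H3, since purity is established for only a few markers. Keep UV for testing whether selected hits contact RNA directly.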